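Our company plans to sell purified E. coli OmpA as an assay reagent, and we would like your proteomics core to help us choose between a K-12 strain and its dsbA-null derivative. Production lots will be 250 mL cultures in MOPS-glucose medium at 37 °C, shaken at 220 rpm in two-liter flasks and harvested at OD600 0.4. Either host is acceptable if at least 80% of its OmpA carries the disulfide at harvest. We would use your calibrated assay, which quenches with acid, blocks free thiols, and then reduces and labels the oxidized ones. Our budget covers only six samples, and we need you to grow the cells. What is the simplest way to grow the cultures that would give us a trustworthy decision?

My first thought is to grow three small tubes per strain, since the assay needs little material. But I need to consider whether OmpA would oxidize in a tube as it does in your flasks.

OmpA reaches the periplasm with its two cysteines reduced. In the parent, DsbA joins them quickly, so I would expect the vessel to matter little. In the mutant, oxidation depends on slower routes involving oxygen, trace metals and any small disulfides present. MOPS-glucose supplies no cystine, so aeration and time could largely set the oxidized fraction.

That makes scaling down risky in either direction. A poorly aerated tube might slow oxidation and fail an acceptable host, or slow growth enough for oxidation to catch up with synthesis. Harvesting at OD600 0.4 limits oxygen demand, but does not guarantee equal dissolved oxygen, and neither does matching the shaker speed. A good result from the parent would not reassure me, because DsbA could mask the difference.

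Would smaller cultures save anything important? The budget limits assays, and six flasks take little more work than six tubes. Validating a smaller format would use up samples needed for replication.

Then I consider harvest. Reduced OmpA could keep oxidizing while live cells are pelleted, flattering the mutant. Acid quenching and thiol blocking deal with that, provided the acid comes first.

I would therefore grow three independent cultures per strain exactly as in production: 250 mL of MOPS-glucose in two-liter flasks, at 37 °C and 220 rpm. At OD600 0.4, I would transfer a sample from each straight into acid, and accept a host if all three clear 80% by more than the assay's uncertainty.

I am confident that the parent will pass. I suspect the mutant will fall short, but am unsure enough that it deserves the measurement.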